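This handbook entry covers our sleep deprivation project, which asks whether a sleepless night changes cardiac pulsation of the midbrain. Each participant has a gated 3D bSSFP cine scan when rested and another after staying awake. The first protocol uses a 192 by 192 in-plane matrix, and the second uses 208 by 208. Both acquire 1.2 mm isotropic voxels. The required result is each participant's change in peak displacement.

The usual approach is to run phase-based optical flow and compare amplitudes directly, which can mislead when voxels coarser than about 1.8 mm inflate the estimates. Both protocols here acquire at 1.2 mm, so the direct comparison is appropriate.

1. Pad the images to a shared matrix, because this equalizes the filters while preserving spacing.
2. Apply a complex steerable pyramid with six orientations to obtain amplitude A and local phase φ, which tracks small shifts.
3. Repeat the cycle five times to sharpen filtering, and keep the first four cardiac harmonics of the phase change Δφ.
4. Solve for displacement u by minimizing Σ W·A²(∇φ·u − Δφ)² across orientations and the two finest levels. Use a Gaussian window W with σ = 5 voxels to stabilize the fit.
5. Mask anything moving over 1.5 voxels, where linearity fails, and multiply by 1.2 to obtain millimetres.
6. Review heart rate and global flicker, since either can alter amplitudes.
7. Subtract the rested peak from the sleep-deprived peak, and report the change in apparent displacement without any resolution adjustment.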